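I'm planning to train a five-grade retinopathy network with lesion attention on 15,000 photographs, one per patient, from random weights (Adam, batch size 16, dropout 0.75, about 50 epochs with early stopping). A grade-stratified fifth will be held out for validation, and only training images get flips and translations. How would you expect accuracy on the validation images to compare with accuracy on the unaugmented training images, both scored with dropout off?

Each of the 12,000 training photographs passes through the network once per epoch, flipped or shifted, and its label pulls the weights towards the recorded grade. Its individual quirks, including any grading error, can gradually be learned. At scoring it appears unaugmented, but remains essentially familiar. The 3,000 validation photographs never update the weights, and with one image per patient, no fellow eye stands in for them during training. Dropout is off for both sets, so neither is handicapped.

A lucky initialisation or split could move the result. However, both accuracies come from the same trained network, so a good or poor initialisation tends to move them together. Stratification matches the grade mix, and at roughly 80% accuracy the sampling error on 3,000 images is about 0.7 percentage points. Chance could reverse a gap of around one point, but is unlikely to erase one of several points.

If the validation set also selects the stopping epoch, its score will be slightly optimistic. Choosing among some 50 closely related checkpoints probably adds a point or less, which would usually narrow the gap without closing it.

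Validation accuracy should therefore be lower than accuracy on the unaugmented training images, as an ordinary generalisation gap. A rough expectation is a few percentage points, approaching ten or more if the network has begun to memorise. Heavy dropout, augmentation and early stopping should limit the difference, and a repeat run would probably change its size while preserving its direction.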